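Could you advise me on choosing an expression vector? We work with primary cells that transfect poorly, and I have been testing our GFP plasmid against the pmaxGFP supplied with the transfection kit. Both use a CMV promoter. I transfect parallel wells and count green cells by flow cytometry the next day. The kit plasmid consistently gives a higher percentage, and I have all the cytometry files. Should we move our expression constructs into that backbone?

Move just one insert for now, your GFP, so that you can compare the backbones with an identical reporter.

A cell counts as positive only when its signal clears autofluorescence. A reporter that gives less signal leaves more transfected cells below the gate, even when DNA delivery is unchanged. This holds for close relatives too. Replacing the aggregating GFP in pmaxGFP with nonaggregating TurboGFP lowers both brightness and percent positive, so matching promoters does not make your comparison fair.

1. Call your plasmid A. Make B by replacing the kit plasmid's GFP with yours, including its translation start context. Keep the original pmaxGFP as C.
2. Give the reporter the same position in A and B. If yours is in a bicistronic cassette, transfer the whole cassette.
3. Transfect equimolar amounts into your primary cells, with a nonfluorescent plasmid for setting the gate. Repeat on separate days, because reagent, passaging and density can shift results twofold.
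4. Within each day, calculate A/B and B/C for both percent positive and intensity. A/B is the vector effect, and B/C is the reporter effect. So far you have measured only their product, A/C.
5. If A matches B and both trail C, the reporter insert explains the gap, and changing backbones will gain you nothing. If A trails B, test the promoter and intron first.
6. Inspect the histograms. If the positives merge into the negative peak, the percentage is sensitive to brightness. Before saying that either plasmid enters cells better, measure uptake independently, for example by plasmid qPCR on isolated nuclei.

The evidence for this reporter effect is limited, and stable aggregates are a plausible but unproven explanation. Let your own B/C tell you how large it is, and base the backbone decision on A/B.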